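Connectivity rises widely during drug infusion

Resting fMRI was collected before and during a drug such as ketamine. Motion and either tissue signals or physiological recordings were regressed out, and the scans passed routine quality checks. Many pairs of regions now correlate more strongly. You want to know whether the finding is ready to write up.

Possible cause: The drug may have added structured artefacts that even good recordings miss. With ketamine, removing these can make decreases predominate.

Action: Identify noise in every run using spatial independent component analysis (ICA). Remove its time courses in one regression with motion and physiology. Count increases, decreases and shared changes with and without ICA.

Check: Add phase-randomised ICA and physiological regressors to the tissue-plus-motion model. If increases persist, regressor count does not explain a reversal.

Reporting: Favour ICA when drug-related noise is substantial, but show both results, because it can overclean.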